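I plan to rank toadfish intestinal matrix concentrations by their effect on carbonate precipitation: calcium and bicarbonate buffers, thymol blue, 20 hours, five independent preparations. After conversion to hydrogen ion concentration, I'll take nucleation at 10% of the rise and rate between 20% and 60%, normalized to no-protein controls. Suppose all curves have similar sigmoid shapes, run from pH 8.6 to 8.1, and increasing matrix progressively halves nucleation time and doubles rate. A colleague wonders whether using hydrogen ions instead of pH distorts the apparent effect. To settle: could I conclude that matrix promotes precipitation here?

A calcium ion in these wells waits in supersaturated solution until a nucleus forms, then joins a growing crystal, with protons released as bicarbonate supplies carbonate. Most of those protons are buffered, so neither pH nor free hydrogen ion concentration directly counts the mineral formed.

The conversion does reshape the curves. From pH 8.6 to 8.1, hydrogen ions rise from about 2.5 to 7.9 nM. The 10% threshold falls near pH 8.52, and the rate window spans about 8.44 to 8.24. Because all wells share their endpoints, each crystal population is timed through the same chemical conditions. A curve crossing that window in half the time has twice the rate on either scale. Choosing thresholds on the pH scale could shift the ratios slightly, but reversing the ranking would require substantially different shapes or endpoints, which are absent here.

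Matrix can therefore be concluded to promote precipitation under these conditions, with concentrations ranked as planned. The nucleation time is an operational onset that includes some early growth, and the faster rate could reflect either more crystals or faster growth of each.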